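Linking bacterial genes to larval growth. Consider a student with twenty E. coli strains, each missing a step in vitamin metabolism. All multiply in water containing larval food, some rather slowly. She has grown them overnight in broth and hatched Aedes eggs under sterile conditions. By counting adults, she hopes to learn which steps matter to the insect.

A generous inoculum seems fair to slow growers, but bacteria are also food. At 10⁸ CFU/mL, a defective strain can support normal development, probably through nutrients carried over inside its cells. The student should therefore start all twenty near 10³ CFU/mL and reserve the heavy dose for testing rescue. She can address slow growth directly by plating water and washed larvae. When bacterial counts are normal but adults are few, the missing pathway is implicated. Masking is documented only narrowly, so she should compare both doses for her own pathways.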